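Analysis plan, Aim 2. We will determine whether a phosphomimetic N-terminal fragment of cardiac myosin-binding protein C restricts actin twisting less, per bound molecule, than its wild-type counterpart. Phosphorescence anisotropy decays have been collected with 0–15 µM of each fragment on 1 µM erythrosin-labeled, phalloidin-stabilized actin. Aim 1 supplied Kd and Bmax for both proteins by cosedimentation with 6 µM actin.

Occupancy will be measured anew for both fragments at 1 µM actin. We will pellet 240 µl samples spanning the full titration, matching the spectroscopy's label, phalloidin, buffer and temperature, and plot restriction against measured fragments bound per protomer.

Aim 1 predictions will serve only as overlays, because apparent constants may fail at another actin concentration, even after depletion correction, and for just one construct. A twofold occupancy overestimate would halve that fragment's apparent effect per molecule, mimicking regulation. Evidence for such failures is limited, so the overlays will show whether either fragment is affected.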